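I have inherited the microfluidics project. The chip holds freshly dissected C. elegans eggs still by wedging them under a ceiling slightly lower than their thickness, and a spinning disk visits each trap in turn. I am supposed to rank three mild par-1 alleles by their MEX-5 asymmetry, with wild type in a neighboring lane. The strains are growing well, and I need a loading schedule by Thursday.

The natural schedule is to fill the traps with young eggs and wait for mitosis, but then they would establish polarity while being squeezed. That ceiling does what a coverslip does. My wild-type lane cannot correct for it, because wild type may tolerate pressure that unsettles the mutants. I could end up ranking sensitivity to the chip.

So the eggs should polarize in their mothers, and my clock starts at trap entry. I will prime the chip before dissecting and watch each arrival in brightfield. An egg counts only if its maternal pronucleus is already moving toward the paternal one, or it is older but short of nuclear envelope breakdown. Two stationary pronuclei fail. Doubtful eggs fail too, and none can qualify by aging in a trap. I will decide this for all four lanes before seeing fluorescence.

At envelope breakdown, I will divide anterior by posterior midplane intensity after subtracting untagged background from each.

The concern comes from just one allele on pads. I will plot ratios against entry stage and, if the youngest accepted mutants look different, repeat with a later cutoff throughout.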